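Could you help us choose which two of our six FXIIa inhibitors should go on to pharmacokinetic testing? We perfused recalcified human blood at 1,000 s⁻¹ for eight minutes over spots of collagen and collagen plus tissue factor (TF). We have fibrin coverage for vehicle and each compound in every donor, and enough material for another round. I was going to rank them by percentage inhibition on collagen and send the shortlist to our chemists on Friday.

Build the ranking on the collagen/TF spots. Although TF might be expected to bypass FXIIa, fibrin growth on immobilised TF can remain partly FXIIa-dependent at this shear. Plain collagen barely clots in eight minutes, so percentages calculated there may rank little more than noise.

1. For every compound, donor and surface, calculate Δ = vehicle coverage − treated coverage.
2. Order the compounds by mean Δ on collagen/TF, showing baselines and donor spread. Use Δ(with TF) − Δ(without TF) to see how much the surface matters.
3. Do not discard a compound as off-target merely because it works on TF. Test selectivity separately against purified proteases.
4. Rerun the leaders beside vehicle, corn trypsin inhibitor (CTI, 40 µg/mL at collection), inactivated factor VIIa (1 µM) and both blockers together. Inactivated VIIa should suppress fibrin, and the pair should beat either alone.

Laboratories disagree about FXIIa's contribution on TF, so confirm that CTI lowers fibrin on your coating before committing to the shortlist. If it does not, retitrate TF, aiming for vehicle fibrin to accumulate mainly between minutes four and eight.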